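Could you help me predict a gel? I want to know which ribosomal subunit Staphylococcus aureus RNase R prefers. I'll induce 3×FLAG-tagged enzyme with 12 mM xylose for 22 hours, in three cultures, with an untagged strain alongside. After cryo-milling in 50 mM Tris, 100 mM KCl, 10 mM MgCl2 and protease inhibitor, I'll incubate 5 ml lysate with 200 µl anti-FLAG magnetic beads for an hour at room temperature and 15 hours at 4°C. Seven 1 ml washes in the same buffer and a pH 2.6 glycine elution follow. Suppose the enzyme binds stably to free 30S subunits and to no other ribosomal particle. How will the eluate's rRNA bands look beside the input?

The input should show the usual 23S and 16S bands, with 23S roughly up to twice as intense because it is nearly twice as long. Free 30S subunits contain only 16S rRNA, so capturing them should shift that balance sharply.

Ribosomes are abundant and could stick to the beads or antibody during the long incubation, bringing down both RNAs regardless of RNase R. To hide the preference, this background would have to rival specific capture. That is unlikely after seven washes in 100 mM KCl, and the untagged strain measures it directly. Similarly, 10 mM magnesium could let some 50S subunits join captured 30S, but stable binding exclusively to free subunits would leave little of this material on the beads.

The bait is also an active, magnesium-dependent exonuclease, with sixteen hours in which to attack the 16S rRNA from its 3′ end. Some trimming is therefore plausible. Erasing the signal would require nearly complete digestion of the bound particles, whereas most of the incubation is cold, and folded, protein-coated RNA in high magnesium is a slow substrate. Shortened products are more likely than an empty lane, and digestion of 16S cannot create a 23S band.

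The eluate should thus be dominated by 16S rRNA, with 23S faint or absent and a much higher 16S-to-23S ratio than the input. Some of the 16S may run slightly faster or be accompanied by smaller fragments, while the untagged eluate should be nearly blank. Neutralise the glycine eluate promptly before extracting RNA. If smaller bands are prominent, a probe against the 5′ region of 16S will establish their origin, and a shorter incubation or catalytically inactive enzyme should preserve more full-length RNA.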